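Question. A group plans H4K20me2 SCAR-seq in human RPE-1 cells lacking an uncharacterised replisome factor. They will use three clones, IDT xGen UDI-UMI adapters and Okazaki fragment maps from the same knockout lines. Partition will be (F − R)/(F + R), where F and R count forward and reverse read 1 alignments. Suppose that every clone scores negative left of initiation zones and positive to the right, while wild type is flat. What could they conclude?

Model answer. The knockout might shift where replication starts, but the initiation zones are mapped in those very lines.

The weaker link is that a direction is being inferred without any specimen whose direction is already known. An exchange of labels anywhere between sample and score turns positive into negative and leaves zero untouched. Neither repetition nor a neutral baseline can reveal it.

In this design, the labels come from assuming that read 1 matches the nascent strand. On that assumption the pattern means leading bias, suggesting that the factor normally helps parental histones reach the lagging strand. Yet these particular adapters are reported to give the complementary strand, which would make the bias lagging and reverse the proposed role. The inversion is unexplained and thinly documented, so in this human workflow it is a strong suspicion that needs testing.

The group could conclude that partition is asymmetric, probably towards the lagging strand. To establish the direction, they should negate the score once, giving (R − F)/(R + F), and process a known standard with the same adapters and strand handling. H4K20me2 from MCM2-2A mouse stem cells, aligned to the mouse genome and its initiation zones, would serve. Its leading bias should appear as negative on the left and positive on the right. They should report lagging bias only if the human knockout runs opposite to that standard.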